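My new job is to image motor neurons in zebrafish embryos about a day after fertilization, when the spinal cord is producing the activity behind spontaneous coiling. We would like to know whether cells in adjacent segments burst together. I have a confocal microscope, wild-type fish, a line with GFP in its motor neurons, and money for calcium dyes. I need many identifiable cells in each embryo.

First I should test whether removing just the skin lets dye into these cells. In the midbody of larvae aged 4–6 days, bathing intact muscle in AM ester dye labels most nearby motor neurons, so cutting down to the nerves is unnecessary there. My embryos are much younger and may load differently, but a few test animals could spare me some very awkward surgery.

I will test with Rhod-2 AM because I can tell it from GFP, after confirming that our marker is visible this early. Dissolving 50 µg in 20 µL of 1:4 Pluronic F-127:DMSO gives a 0.25% stock, which I dilute 1:50 to 50 µg/mL. I will dechorionate and anesthetize the embryos, peel the midbody skin from each side, bathe them for an hour, and wash thoroughly in zebrafish Ringer's.

Next come confocal stacks covering about three hemisegments. I need two fractions: GFP cells that contain dye, and dyed cells that have no GFP. The larval values to aim for are roughly 80–90% and about 5%.

If too few cells load, fresh dye and more complete skinning are worth a try. If the wrong cells load, I can try peeling more gently and washing longer. Should neither help, I will turn to a genetically targeted indicator.

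Rhod-2 is said to respond weakly to activity, so the recordings need Calcium Green-1 AM in wild-type embryos. It may not label exactly the same population, so I will look at the position and shape of the cells it fills. I will paralyze the embryos, remove the anesthetic, and start at 20 Hz, the rate that serves for larval swimming.

I will set up the GFP cross first, and if the counts come near the larval values, I will record with the muscle intact.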